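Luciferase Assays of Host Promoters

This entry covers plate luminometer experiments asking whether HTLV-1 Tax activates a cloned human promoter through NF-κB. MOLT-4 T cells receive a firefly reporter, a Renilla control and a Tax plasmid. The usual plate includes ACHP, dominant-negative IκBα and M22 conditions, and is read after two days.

1. Blot Tax from every culture you read. All three conditions can destabilize it by removing NF-κB activity, whichever promoter drives it. Renilla and Tax mRNA can miss this.
2. Check whether Tax actually falls, because experience differs between labs. If it holds steady, skip the remaining steps.
3. Run descending wild-type doses without blockade, equalizing total DNA, to learn how much activation each protein level produces.
4. Credit NF-κB only for a clear shortfall from that curve, since three dim readings could all reflect lost Tax.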